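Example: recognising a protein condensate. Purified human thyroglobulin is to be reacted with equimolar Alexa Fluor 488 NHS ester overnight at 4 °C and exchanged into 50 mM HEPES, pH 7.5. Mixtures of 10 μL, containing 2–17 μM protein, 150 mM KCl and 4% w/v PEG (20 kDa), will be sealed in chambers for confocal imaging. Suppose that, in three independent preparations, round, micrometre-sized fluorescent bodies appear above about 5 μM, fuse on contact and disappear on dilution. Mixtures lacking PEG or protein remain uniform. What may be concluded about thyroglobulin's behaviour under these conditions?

I picture a thyroglobulin molecule, a sturdy 660 kDa secreted dimer, spending a cold night acquiring about one dye at most, on average. Could that make it sticky? Alexa Fluor 488 is water-soluble and adds roughly 0.1% to its mass, with a small charge change on an enormous surface. It might nudge the threshold, but it is unlikely to supply the multiple contacts that condensation needs. Unlabelled protein under transmitted light would confirm this.

Next the molecule enters mild buffer and ordinary salt, which should leave it folded, and the sealed chamber prevents it from being concentrated by evaporation. PEG then crowds it against its neighbours. Could it simply be aggregating by the time I look? Irreversible aggregates would not fuse into round bodies and dissolve on dilution, and the protein-free control excludes PEG separating by itself.

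I would conclude that thyroglobulin undergoes reversible phase separation into liquid-like condensates above about 5 μM in 4% PEG and 150 mM KCl at pH 7.5. The behaviour depends on PEG over the range tested, so it does not by itself establish that the same happens in thyroid follicles.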